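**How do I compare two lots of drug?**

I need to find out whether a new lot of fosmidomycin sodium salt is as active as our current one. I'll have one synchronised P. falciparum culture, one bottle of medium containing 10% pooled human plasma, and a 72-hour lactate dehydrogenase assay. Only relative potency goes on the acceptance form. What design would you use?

**Best answer**

Inhibiting a pathway whose product is also available outside can understate an effect, since the alternative keeps the readout going. Yeast geneticists meet this when deleting one regulator spares most of a gene's cyanide response, because a second regulator also drives it.

Your parasites will indeed salvage lipid, probably geranylgeraniol. At 10% plasma this keeps the IC50 roughly three times its delipidated value, and neither delipidation nor lipid-rich albumin removes salvage entirely.

To distort a ratio, though, protection must differ between its two sides. Your lots contain the same compound and will meet the same parasites in the same medium, so it cancels.

Use your ordinary medium. Run twofold dilutions of both lots on the same plates, repeat with independently weighed stocks, and report the IC50 ratio with its confidence interval.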